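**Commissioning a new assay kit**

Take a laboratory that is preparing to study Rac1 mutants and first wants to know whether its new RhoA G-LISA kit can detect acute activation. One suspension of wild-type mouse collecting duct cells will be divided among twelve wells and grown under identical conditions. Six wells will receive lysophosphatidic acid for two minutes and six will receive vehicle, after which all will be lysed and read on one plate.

Asynchronous cultures are the correct material for this test. Cell cycle stage becomes a concern when RhoA is being excluded as the cause of a division defect. Rac1-null collecting duct cultures, for instance, match controls when unsynchronized but show greater RhoA activity after being arrested in G2 with RO-3306. Here, all wells come from one suspension, and two minutes is too short to alter their mix of phases appreciably. The stimulus is the only systematic difference between them.

Stagger the additions so that each well gets exactly two minutes. Rinse with ice-cold buffer, lyse on ice, clarify promptly and bring the samples to the same protein concentration. Load them in duplicate with a lysis buffer blank and the supplied positive control. After subtracting the blank, divide the mean stimulated signal by the mean vehicle signal.

Repeat the exercise on a fresh plating. Accept the kit if the positive control meets its specification and the stimulated wells consistently exceed the vehicle wells by clearly more than the scatter among replicates.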